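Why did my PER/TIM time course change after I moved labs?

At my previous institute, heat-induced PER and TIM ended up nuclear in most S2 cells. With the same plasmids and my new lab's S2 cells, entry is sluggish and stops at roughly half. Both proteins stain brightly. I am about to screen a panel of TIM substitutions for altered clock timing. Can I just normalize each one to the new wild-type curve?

Normalizing to wild type is standard, but it cannot recover differences that a common bottleneck has erased. Your new subline may have less importin α1, which TIM needs to take PER into the nucleus. Such shortages have been inferred more than measured, so test yours before screening.

Run an importin α1 western and a wild-type pilot with empty vector versus constitutive full-length importin α1. Roughly 48 hours after transfection, heat-shock for 30 minutes at 37°C. Collect at 0, 1, 2, 3, 4, 6 and 8 hours. Score 100 or more cells per condition blind, without pooling uniform and nuclear ones.

Faster or fuller entry with importin indicates limited capacity. If you see that, screen with three plasmids: PER, the TIM variant and a constant amount of importin. Run empty-vector partners too, as surplus importin might rescue a mild defect. TIM with a disabled nuclear localization signal should keep both proteins out regardless.

Compare onset and plateau within this subline only. Validate hits in pacemaker neurons, because importin supply does not appear to limit period in flies.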